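On rich yeast extract sucrose agar, *Aspergillus niger* makes the pigment atromentin even without the regulator LaeA. On a leaner agar, production requires LaeA. Rich food may open another route to the compound, so anyone using that plate alone would miss the dependence.

In male rats, activating spinal support cells called astrocytes heightens sensitivity to touch, but giving the activating drug under anesthesia can abolish the effect. Sensation during the first minutes is probably required. The mechanisms differ, yet in each case the surroundings decide whether the factor under study gets a chance to matter.

**Exercise**

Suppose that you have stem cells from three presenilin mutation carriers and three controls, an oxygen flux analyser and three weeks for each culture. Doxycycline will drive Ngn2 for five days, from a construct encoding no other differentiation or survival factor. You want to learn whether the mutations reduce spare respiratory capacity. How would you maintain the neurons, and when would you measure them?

**Solution**

Choosing a maintenance medium also chooses how much hardship cells experience. Recipes designed for survival remove challenges, and with them the evidence of who copes badly. Standard B-27 is the generous agar here, while its antioxidants, like the anesthetic, probably suppress a necessary input, namely oxidative stress. Using it by habit could make the mutants look healthy.

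The analogies cannot supply the recipe or timing. Because antioxidant-rich medium can hide the spare capacity deficit, transfer all six lines on day 5 into Neurobasal Plus with 2% B-27 minus antioxidants, keeping the growth supplements and 200 µM ascorbic acid. Treat this as primary, and include complete B-27 wells as a check, since the effect is inconsistent across laboratories. Measure maximal divided by basal respiration on days 12 and 20. Day 12 can suffice with added miR-9/9* and miR-124, but your Ngn2-only neurons may not separate until day 20.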